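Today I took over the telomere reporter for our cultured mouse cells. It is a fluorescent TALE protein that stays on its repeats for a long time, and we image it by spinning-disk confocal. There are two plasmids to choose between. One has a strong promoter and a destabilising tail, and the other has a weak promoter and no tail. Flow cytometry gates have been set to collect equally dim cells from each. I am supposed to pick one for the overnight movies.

Equal dimness does not make these interchangeable. If the tail gets the TALE destroyed while it is bound, each destruction empties a site. The apparent Kd then rises by 1 + kdeg/koff, where kdeg is the degradation rate constant and koff is the dissociation rate constant. My protein has a small koff, which is the vulnerable case. I could have the same haze with much fainter telomeres.

I cannot afford to fix that with exposure. When background shot noise dominates, a spot four times dimmer needs about sixteen times the exposure.

So I will start with the stable protein and the weak promoter. I will image a spread of expression levels at fixed settings, subtract autofluorescence using untransfected cells, and plot background-subtracted spot intensity against nearby nuclear intensity. The sorting gate belongs at the lowest expression near the plateau.

The evidence for this penalty comes from LacI in yeast, so I do not know its size for a TALE. Plotting the tailed version separately and comparing spots at matched background will show me.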